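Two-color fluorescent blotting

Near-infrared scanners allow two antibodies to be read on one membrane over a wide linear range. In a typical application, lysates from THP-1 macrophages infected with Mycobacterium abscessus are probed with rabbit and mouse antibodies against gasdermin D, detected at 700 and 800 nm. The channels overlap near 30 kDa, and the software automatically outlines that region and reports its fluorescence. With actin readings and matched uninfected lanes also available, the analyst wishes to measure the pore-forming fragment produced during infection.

Overlapping colors indicate that the signal comes from gasdermin D, but leave open which fragment is responsible. THP-1 cells infected with mycobacteria may contain two fragments of nearly equal size, and both can appear in both channels. Only one matches the canonical product. An outline enclosing the pair overstates that product, by about twofold when they are similarly bright, however linear the detector.

Assignment requires a positive control on the same membrane. Prepare it from differentiated THP-1 cells by four hours in 100 ng/mL LPS and a subsequent 30 minutes in 20 µM nigericin. Continue electrophoresis until differences of 1–2 kDa are visible, scan at fine resolution, and inspect each lane's intensity profile. Replace the automatic outline with one confined to the band at the control fragment's position. Doubtful alignment can be tested by loading control and sample together. Using one channel throughout, normalize this band to actin and divide by the corresponding uninfected ratio, provided that signal exceeds background.

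Knowledge of the second fragment is slight. Its position should be checked in each system, and its function left unassigned.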